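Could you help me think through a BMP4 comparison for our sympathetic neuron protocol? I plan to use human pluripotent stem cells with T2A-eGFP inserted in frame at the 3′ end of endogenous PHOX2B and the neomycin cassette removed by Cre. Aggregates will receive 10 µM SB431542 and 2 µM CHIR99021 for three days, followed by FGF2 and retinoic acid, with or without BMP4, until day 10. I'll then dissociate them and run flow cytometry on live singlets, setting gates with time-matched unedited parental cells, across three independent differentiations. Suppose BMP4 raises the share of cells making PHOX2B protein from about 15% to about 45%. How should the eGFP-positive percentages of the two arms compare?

The comparison depends on how closely eGFP follows PHOX2B protein. With an in-frame T2A fusion, both come from the same transcript and the same round of translation, under the endogenous regulatory elements. Removing the neomycin cassette eliminates the main source of interference with the locus. Even a single tagged allele should mark the expressing cells.

One possible mismatch is timing. Once separated from PHOX2B, eGFP matures and decays independently, so newly expressing cells may be missed and cells that have switched off may stay green for a day or more. To erase a threefold difference, a large population would have to express PHOX2B transiently in the untreated arm, or most BMP4-induced cells would have to switch on just before harvest. Neither is likely, since maturation takes roughly an hour against days of induction, and PHOX2B is generally sustained in developing sympathetic cells.

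Another is detection, because a transcription factor locus may give modest fluorescence against the autofluorescence of differentiated aggregates. Hiding the effect would require the induced cells to be mostly too dim to clear the gate. PHOX2B is well expressed in autonomic progenitors, eGFP accumulates, and live-singlet gating against time-matched parental cells accounts for background. Some loss of dim cells would lower both percentages slightly without altering the comparison.

The eGFP-positive share should therefore be about threefold higher with BMP4, at roughly 45% versus 15%, a difference of around 30 percentage points. The design supports reading this as an increase in the proportion of PHOX2B-expressing cells.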